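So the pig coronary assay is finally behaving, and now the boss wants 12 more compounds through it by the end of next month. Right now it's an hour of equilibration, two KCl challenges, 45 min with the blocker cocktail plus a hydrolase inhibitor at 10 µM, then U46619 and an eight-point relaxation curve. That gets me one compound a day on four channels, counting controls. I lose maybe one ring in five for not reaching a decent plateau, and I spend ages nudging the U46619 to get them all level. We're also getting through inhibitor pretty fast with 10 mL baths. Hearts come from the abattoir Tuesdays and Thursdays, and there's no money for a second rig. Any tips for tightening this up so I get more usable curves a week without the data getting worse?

Your biggest gain is probably using each heart for two days. Pig coronaries generally keep overnight in Krebs at 4 °C, giving you Tuesday to Friday. Compare fresh and stored rings once with your reference compound.

- Share controls. Run three compounds and one vehicle ring per run, rotating channels. Twelve compounds in five hearts each takes 20 runs, or about 25 with failures, so aim for two runs a day, dissecting the second set during the first.
- Check whether 10 µM inhibitor is costing you plateaus. Some, such as JZL184 and MAFP, may relax rat mesenteric arteries well below that. Pig coronaries may differ, so compare inhibitor alone with vehicle in contracted rings for the length of a curve. If tone falls, lower the concentration, since extra U46619 can hide the problem.
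- Stop chasing identical tone. Start U46619 around 10 to 30 nM, allow one or two increments, and accept a stable 50 to 80% of the KCl response.
- Replace weak rings after the first KCl challenge, before spending inhibitor, and keep spares in warm, gassed Krebs.
- Drop to 5 mL if the rings stay submerged and the temperature holds. Also compare 0.03, 0.3, 1 and 3 µM inhibitor with 10 µM, taking the lowest that still inhibits the enzyme. A covalent inhibitor may need very little over 45 minutes.
- Add U46619 during the last 15 minutes of the incubation if a side-by-side run shows no difference. Keep the equilibration and both KCl challenges.

If time still runs short, screen everything at three concentrations in three hearts and reserve full curves for the active compounds. Take several hearts per collection, since rings from one heart count as a single replicate for each compound.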